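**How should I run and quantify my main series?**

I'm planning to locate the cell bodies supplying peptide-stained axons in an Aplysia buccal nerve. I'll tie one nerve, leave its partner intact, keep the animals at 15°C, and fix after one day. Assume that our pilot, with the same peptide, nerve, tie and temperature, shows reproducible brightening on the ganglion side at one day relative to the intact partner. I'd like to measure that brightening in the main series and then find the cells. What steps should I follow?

Keep your one-day schedule and measure the buildup. Early fixation and a search for brightening can miss the answer in some preparations, where a severing tie produces only a slow loss of staining on the side cut off from the cell bodies. Your pilot, however, gives reproducible buildup under the very conditions you will use, so the ordinary approach fits.

1. Anesthetize with 333 mM MgCl2 as you did for the pilot, and keep the body in cooled, aerated artificial seawater during surgery.
2. Tie the nerve at the same position and with the same tightness as before. Leave the partner untouched, since it provides the baseline for that animal.
3. Close the incision and return the animal to 15°C seawater for one day.
4. Re-anesthetize, then remove and fix both nerves with the ganglia attached. This keeps their orientation obvious.
5. Immunostain the pair together, using the antibody dilutions and incubation times from your pilot.
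6. Image both nerves at identical settings, chosen so that the bright region beside the knot does not saturate the detector.
7. Measure mean pixel intensity in a region of fixed size on each side of the knot. Divide each value by the mean at the corresponding position on the intact partner, and summarize these ratios with the animal as the unit of replication.
8. To find the cells, backfill toward the ganglion in fresh preparations. Hold the cut nerve end in 5% biocytin in water for 48 hours at 4°C, then fix, visualize the biocytin and immunostain for your peptide. Prepare several, as an individual fill may give no double-labeled cells.

Read a raised ratio on the ganglion side as pointing to cell bodies on that side, and map the double-labeled neurons as the cells sending your peptide into the nerve.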